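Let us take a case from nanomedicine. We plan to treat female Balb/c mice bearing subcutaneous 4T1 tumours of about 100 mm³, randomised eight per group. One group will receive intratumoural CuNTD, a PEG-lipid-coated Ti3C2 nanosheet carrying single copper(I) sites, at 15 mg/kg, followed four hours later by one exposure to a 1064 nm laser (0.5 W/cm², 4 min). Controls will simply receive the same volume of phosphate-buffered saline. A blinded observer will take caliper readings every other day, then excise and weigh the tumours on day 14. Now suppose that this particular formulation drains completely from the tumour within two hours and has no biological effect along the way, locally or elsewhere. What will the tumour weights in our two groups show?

Following the dose first, a 20 g mouse receives about 0.3 mg of nanosheets. On your assumption, all of it has left the tumour by two hours, without acting there or anywhere else. When the laser comes on at four hours, no material remains to absorb light or drive copper chemistry. Both groups have had the same needle and injected volume, so the only meaningful difference is the illumination.

Could the light alone slow growth? You deliver 120 J/cm², but much of it scatters back out or passes beyond a tumour only about 6 mm across. Tissue absorbs weakly at 1064 nm, and conduction and blood flow remove part of the heat that is deposited. Your irradiance is also about half the usual skin exposure limit of 1 W/cm² at this wavelength. I would roughly expect a few degrees of warming in an unpigmented mouse, whereas lasting damage within four minutes needs temperatures in the upper forties Celsius. Brief, mild warming is very unlikely to leave a measurable mark on a fast-growing 4T1 tumour two weeks later.

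At excision, there is therefore no retained material, treatment-induced necrosis or persistent swelling to shift the weight in either direction.

You should see essentially the same tumour weights in both groups on day 14, differing only by ordinary variation between mice, with overlapping caliper curves. Both sets of tumours will have grown substantially. That null result would reflect the absence of nanosheets during irradiation, and would not tell you whether retained CuNTD could work.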